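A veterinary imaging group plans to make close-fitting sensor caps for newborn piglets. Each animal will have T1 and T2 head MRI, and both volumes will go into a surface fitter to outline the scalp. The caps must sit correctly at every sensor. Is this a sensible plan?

In human newborns, adding T2 can worsen a fitted scalp locally against T1 tracings, with little change in mean error. For piglets, this is a risk to check.

T1 records dark air and brighter tissue. Splitting its voxels into fractions w0 and w1, with means m0 and m1, leaves a within-class variance equal to the total minus w0 × w1 × (m0 − m1)². The threshold maximising that product therefore gives the tightest classes.

Compare its outline with a T1-only fit, and trace wherever they disagree. Leave T2 out unless it helps against tracings on both contrasts.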